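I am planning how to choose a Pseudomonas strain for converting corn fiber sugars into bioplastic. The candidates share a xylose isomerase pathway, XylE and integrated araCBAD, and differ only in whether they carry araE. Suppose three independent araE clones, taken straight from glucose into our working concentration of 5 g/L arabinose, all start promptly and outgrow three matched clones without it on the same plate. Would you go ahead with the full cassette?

Yes, on that outcome I would. The reason to hesitate over araE comes from Pseudomonas taiwanensis with a XylE-containing xylose isomerase pathway, where it delays growth on arabinose by long and unequal intervals, even from one copy with its own promoter. There, integrating just araCBAD cures the delay. The result is not uniform across labs, which is why a matched comparison in your own host should decide.

Your supposed result is that comparison. The clones are independent, the sugar is at the concentration you will use, and those with araE both start promptly and grow better. Takeover by mutants with a broken transporter would show up as late, scattered growth, and would not explain three prompt starts on first exposure to arabinose. Removing the gene would simply give up a benefit.

When you run the plate, keep lag and growth rate as separate entries for each clone. If they come out as you describe, bank the verified clones and move on to polymer production with araE in place.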